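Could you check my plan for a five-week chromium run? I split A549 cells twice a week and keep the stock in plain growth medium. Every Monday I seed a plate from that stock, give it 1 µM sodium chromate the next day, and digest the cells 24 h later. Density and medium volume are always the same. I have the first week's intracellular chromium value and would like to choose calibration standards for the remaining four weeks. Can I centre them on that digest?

Yes, you can. A first-day value becomes a poor guide when the same cells remain in chromate through repeated passages, because their burden can settle well below it. Your stock grows in plain medium, so every plate receives its first and only exposure, under the conditions you have already measured.

Centre the standards on the first digest and cover roughly a quarter to four times its concentration. Keep cell number and digest volume consistent, include untreated cells and a reagent blank, and treat the later weeks as repeats of the same 24 h experiment.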